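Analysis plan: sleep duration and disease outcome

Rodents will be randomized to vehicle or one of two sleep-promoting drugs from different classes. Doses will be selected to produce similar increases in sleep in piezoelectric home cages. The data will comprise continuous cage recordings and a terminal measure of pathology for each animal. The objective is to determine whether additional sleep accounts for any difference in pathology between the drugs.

Interpretation will depend on confirming the dose match by EEG/EMG. Piezo systems can classify sedated wakefulness as sleep, particularly with sedating antihistamines. Because this error differs among drugs, neither vehicle controls nor larger groups eliminate it.

A subset will undergo simultaneous piezo and EEG/EMG recording under all treatments, at the study doses and dosing time, in a balanced crossover with washout. Wake, NREM and REM will be scored hourly and summarized by light and dark phase. Bias will be defined as piezo sleep minus EEG sleep, and true gain as piezo gain − (drug bias − vehicle bias).

The primary check will be the direct contrast between drugs in EEG total and NREM sleep. Both confidence intervals must fall within a prespecified margin that is small relative to the gain. A nonsignificant difference will not suffice. If the check fails, doses will be revised using EEG.

With a confirmed match, differing pathology will suggest that duration alone is insufficient, although depth may differ. Without one, duration, architecture and sleep-independent effects will all be reported as unresolved.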